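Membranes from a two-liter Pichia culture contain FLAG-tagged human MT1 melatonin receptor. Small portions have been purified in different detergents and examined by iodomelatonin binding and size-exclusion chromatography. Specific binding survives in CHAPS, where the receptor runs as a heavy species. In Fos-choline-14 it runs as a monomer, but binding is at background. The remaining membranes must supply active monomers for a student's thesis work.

Most people would try abundant CHAPS with a dwindling dose of Fos-choline-14. Yet the heavy species probably represents membrane that CHAPS never fully dissolved, so a CHAPS-dominated buffer reproduces it. Keeping receptors apart requires Fos-choline-14 micelles throughout. Once those exist, CHAPS can enter them and preserve binding without reaching the roughly 0.5% it needs to form its own.

Hence, fix CHAPS at 0.1%. Use 0.25% Fos-choline-14 to extract and 0.1% for both columns, never dropping below equal weights. Few mixtures have been explored, so assay the monomer peak itself.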